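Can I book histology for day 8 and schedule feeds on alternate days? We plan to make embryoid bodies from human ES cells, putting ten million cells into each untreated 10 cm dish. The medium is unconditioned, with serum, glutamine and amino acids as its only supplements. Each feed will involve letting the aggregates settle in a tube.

Your timetable assumes that the cells stay afloat, and whether a surface holds cells depends partly on what they are bathed in. Sparse ES cells given conditioned medium and continuous Y-27632 attach to untreated plastic and grow apart, leaving little to collect.

That behaviour requires ROCK inhibition together with a suitable medium. Your recipe has no inhibitor or conditioning, and your dense seeding is the standard condition for embryoid bodies.

Go ahead and book. Seed ten million cells per dish, feed by settling every other day, and collect the floating bodies for fixation on day 8.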